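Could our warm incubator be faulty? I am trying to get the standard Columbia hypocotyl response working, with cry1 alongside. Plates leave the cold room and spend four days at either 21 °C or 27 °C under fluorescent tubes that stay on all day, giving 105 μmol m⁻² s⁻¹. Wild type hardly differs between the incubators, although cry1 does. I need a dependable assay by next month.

The cry1 response suggests that your incubator works. Constant bright light lets CRY1 suppress warm elongation in very young seedlings, so match brightness to timing and photoperiod. Lower the light to about 10 μmol m⁻² s⁻¹ for your present schedule. Alternatively, keep your lamps, start every plate with four days at 21 °C, and then split them between temperatures for four days. Either should at least double wild-type length in warmth, while cry1's percent response falls below wild type's. Short days can also permit strong responses in bright light. Pilot your choice first.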